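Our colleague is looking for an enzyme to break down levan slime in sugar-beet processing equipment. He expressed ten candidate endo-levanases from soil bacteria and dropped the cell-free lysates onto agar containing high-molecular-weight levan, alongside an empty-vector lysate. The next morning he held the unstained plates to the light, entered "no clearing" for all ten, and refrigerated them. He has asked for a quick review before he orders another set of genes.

The order should wait, because "no clearing" does not establish that the levan is intact. Incomplete cleavage can increase the agar's turbidity, and transparency probably comes only when the longer fragments are also broken down. Living cells are not required for this effect, so it could occur around a lysate drop.

He should repeat the spots and note any zone that is either milkier or clearer than the empty-vector spot. About 20 µg of purified endo-levanase in 5 µL would be a useful reference, and may give a clear middle with a cloudy rim.

Next he should take plugs from the spots, their margins, untouched agar and the control, melt them at 100°C, and analyse 0.5 µL portions by thin-layer chromatography with levan and small-sugar standards. An oligosaccharide ladder found only at candidate spots would support internal cleavage. This check matters because clouding is poorly characterised across enzymes and levan sources, and appearance alone proves nothing. Confirmed candidates should then be compared by their initial rates of reducing-sugar release.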